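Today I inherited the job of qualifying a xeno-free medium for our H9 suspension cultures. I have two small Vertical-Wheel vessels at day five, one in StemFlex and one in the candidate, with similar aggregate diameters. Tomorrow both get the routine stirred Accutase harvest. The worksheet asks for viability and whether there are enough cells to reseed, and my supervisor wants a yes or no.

I could pass both checks while losing half the cells, because the counter cannot see those that burst. I need to know how many went in. I'll sample each suspended culture first and digest the pellet without stirring, matching the vessel's enzyme time. Recovery is total harvested cells divided by the product of original culture density, from that tube, and remaining culture volume. If the candidate recovers much less than StemFlex, my answer is no for now. Overdigestion would be a poor explanation, since the tube digested equally long. I would suspect greater shear sensitivity in that medium, a hypothesis I'd check with a gentler harvest.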